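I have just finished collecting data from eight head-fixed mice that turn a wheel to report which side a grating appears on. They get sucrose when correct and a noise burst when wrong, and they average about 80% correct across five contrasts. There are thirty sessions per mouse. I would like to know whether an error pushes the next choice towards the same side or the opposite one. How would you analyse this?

Separate engaged from disengaged trials first. Mice that tune out repeat one side and pile up errors, so pooling can turn real switching into apparent repetition. Fit a GLM-HMM, a hidden Markov model with logistic contrast and bias terms per state, choosing one to four states by held-out likelihood. Regress choice on contrast, bias, past wins and past errors within confidently engaged trials (posterior above 0.8, steep psychometric curve), keeping the original lags. Flat positive error weights, or repetition rising over consecutive errors, signal contamination. Check any switching against history-free simulations analysed identically.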